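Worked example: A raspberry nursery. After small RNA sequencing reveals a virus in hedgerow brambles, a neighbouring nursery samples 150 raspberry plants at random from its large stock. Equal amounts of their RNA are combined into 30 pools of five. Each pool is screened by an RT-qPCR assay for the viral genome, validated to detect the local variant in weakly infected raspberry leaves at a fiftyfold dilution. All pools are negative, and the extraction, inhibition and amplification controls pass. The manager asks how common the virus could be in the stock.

Begin by asking what was measured in the negative pools. When the measurement is viral small RNA, signal depends on the plants' silencing activity as well as on how much virus they hold. A heavily infected pool can then look blank, and a strong library elsewhere offers no assurance of sensitivity. Such pools need RT-PCR, followed by individual tests wherever it is positive.

Here, sequencing served only to discover the virus. The nursery pools were assayed for the genome itself, so detection did not require the host to make small RNAs. Their fivefold dilution also lies well within the validated range for this host and variant.

The ordinary reading therefore holds. Score all 150 plants as negative, without opening the pools. With no positives among n randomly sampled plants, the one-sided 95% upper confidence limit is

p = 1 − 0.05^(1/n).

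For n = 150, this is about 0.02. Tell the manager that no infection was detected and that the upper limit for detectable infection in the stock is about 2%.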